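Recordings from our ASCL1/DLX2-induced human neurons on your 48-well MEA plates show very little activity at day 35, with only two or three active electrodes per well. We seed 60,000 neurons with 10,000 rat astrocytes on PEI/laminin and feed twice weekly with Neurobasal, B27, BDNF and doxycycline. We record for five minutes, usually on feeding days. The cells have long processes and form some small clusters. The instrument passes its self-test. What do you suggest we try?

My best bet is a lack of excitatory drive. ASCL1/DLX2 produces almost entirely GABAergic neurons, which often fire little on their own. I would work through these in order:

1. Add excitatory neurons. Try 70 to 80% NGN2 neurons with 20 to 30% of yours, alongside NGN2-only controls. If you need a pure inhibitory population, measure evoked activity and allow seven to eight weeks.
2. Change the medium. Neurobasal suppresses firing, so move to supplemented BrainPhys by half changes, starting around day 7 to 14 in future runs.
3. Standardise recording. Feeding can disturb activity for hours. Record about 24 hours afterwards, for 10 to 15 minutes, following 10 minutes of settling at 37°C with CO2.
4. Improve coverage. If clusters sit between electrodes, seed 80,000 to 100,000 neurons with about 20,000 astrocytes in a 5 to 10 µL droplet over the array.

For a quick check now, inspect electrode coverage and raise KCl by about 5 mM in a few spare wells while recording. New spikes that disappear with 1 µM TTX indicate excitable cells that lack drive. If covered electrodes stay silent, use calcium imaging or patch clamp to distinguish immature neurons from poor electrode contact.

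Bicuculline may do little without glutamatergic input, so a negative result with it would not mean the culture has failed.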